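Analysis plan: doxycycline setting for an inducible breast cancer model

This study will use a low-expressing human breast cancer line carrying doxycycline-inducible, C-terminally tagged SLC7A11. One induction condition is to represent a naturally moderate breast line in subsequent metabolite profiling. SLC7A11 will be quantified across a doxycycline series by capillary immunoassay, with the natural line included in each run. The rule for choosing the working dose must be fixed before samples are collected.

The working dose will be chosen by cystine uptake. Low-expressing human cancer cells given tagged SLC7A11 can need more protein than a naturally moderate line to achieve similar uptake, despite the broad relationship between abundance and uptake in unmodified lines. A capillary peak measures abundance just as a Western band does, so equal peak areas could leave the model underinduced. The size of the gap is not established, and no fixed correction will be applied.

1. Target. Uptake in the natural line will be divided by uptake in the parental line. Roughly two- to fivefold is typical of moderate lines, and the observed ratio will serve as the target.

2. Dose range. The series will cover several expression levels and continue past the dose at which the SLC7A11 peak equals the natural line's. Stopping at equality could exclude the correct condition.

3. Assay. All doses and both unmodified lines will be tested together in 12-well plates, in medium containing 5 µM cystine and 0.04 µCi of [14C]cystine. Counts will be expressed per microgram of lysate protein.

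4. Controls. Parallel erastin-treated wells will confirm specificity. Cultures will be unstressed, because hydrogen peroxide increases uptake and would distort the calibration.

5. Secondary analysis. Protein-normalised uptake will be divided by loading-normalised SLC7A11 signal, with all signals taken from one run and below saturation. A reproducibly lower quotient in induced cells than in the natural line will indicate that equalising peaks would have delivered too little activity.

6. Reporting. Conditions will be identified by fold uptake over parental cells, with doxycycline dose and peak area listed as supporting information.

7. Selection. No condition will be excluded for having a larger peak than the natural line. Metabolite profiling will proceed at the dose that best reproduces the target uptake.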